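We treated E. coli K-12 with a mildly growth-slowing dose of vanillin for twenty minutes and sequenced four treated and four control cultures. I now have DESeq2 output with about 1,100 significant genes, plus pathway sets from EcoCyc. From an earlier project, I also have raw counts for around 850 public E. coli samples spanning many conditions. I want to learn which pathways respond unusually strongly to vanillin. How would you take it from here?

Most people would sort by log2 fold change (LFC) and run enrichment straight away. That favors genes that swing widely under almost anything, while essential or metabolic genes can make an exceptional move and still land mid-list. Neither shrinkage nor the Wald statistic models this usual range, called transcriptional plasticity (TP). Use your public samples to measure it, then take it out of the fold changes.

1. Prepare the public counts by removing genes below 150 bp, applying trimmed mean of M-values normalization, and converting to reads per kilobase per million (RPKM).
2. Eliminate genes that are silent in more than 1% of samples or fall in the lowest 1% for Shannon diversity across samples. Eliminate samples in which more than 5% of genes are silent.
3. Find every gene's mean and standard deviation of log2(RPKM + 1). Smooth deviation against mean with LOESS (span 0.7, degree 1). Add the average fitted deviation to each residual to obtain TP.
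4. Select vanillin genes having adjusted P < 0.05 and a TP estimate. Proceed only if |LFC| has a positive Spearman correlation with TP and there are enough genes for stable curves.
5. Treating upregulated and downregulated genes separately, smooth log10|LFC| against log10(TP) with LOESS (span 0.5, degree 1).
6. From residual e and the direction's mean fitted value m, calculate sign(LFC) × (10^e + 10^m).
7. Order these scores from high to low and run preranked enrichment. Repeat using those genes' raw LFC, and mark pathways as gained, lost, or consistent at adjusted P < 0.1.

Afterward, the correlation between TP and absolute score should be close to zero. Try another span if it isn't. Members of known regulons should agree more closely, and gains should lean toward low TP and losses toward high TP.

Expect roughly half of all hits to be shared. A lost pathway may be reacting, though only as much as its plasticity predicts. An advantage over Wald ranking hasn't been established, so report that too, and verify gained pathways independently, for example by measuring their metabolites.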